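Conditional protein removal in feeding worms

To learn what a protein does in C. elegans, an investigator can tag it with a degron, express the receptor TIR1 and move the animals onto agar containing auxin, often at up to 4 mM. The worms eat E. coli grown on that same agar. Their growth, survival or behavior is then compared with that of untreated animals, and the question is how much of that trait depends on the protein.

A quick comparison may credit protein loss with an effect of underfeeding. IAA reduces lawn growth at 4 mM, and substituting NAA in ethanol is unlikely to restore it, since both support poorer lawns than the water-dissolved potassium salt, K-NAA. Chemical form and solvent are therefore experimental variables. The evidence is limited and qualitative, and it does not show which is responsible. The problem may not extend to low doses or other bacteria, and should matter less with pregrown or killed food.

1. Most importantly, pilot the phenotype on both K-NAA and IAA, with solvent controls and untagged animals. For unexplained reasons, a defect can be severe on one and mild on the other. Neither is consistently better, so weak or negative results especially need both.

2. Dissolve K-NAA in water at 250 mM and store it at 4°C. Add 4 mL per liter for 1 mM, or 16 mL for 4 mM, to agar cooled to about 50°C. Its control is a plain plate.

3. Begin at 1 mM and measure the target at 0, 30, 60 and 120 minutes. Increase the dose only if too much remains.

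4. For free acids, match the control at every dose: final ethanol percentage = stock ethanol percentage × final auxin concentration ÷ stock auxin concentration. A 250 mM stock in 95% ethanol contributes 0.38% at 1 mM and 1.52% at 4 mM.

5. Before adding worms, inspect identically seeded plain, solvent-only and auxin plates. Include K-NAA with matched ethanol to distinguish solvent from form. If lawns differ, reduce the dose, use K-NAA or provide equal amounts of concentrated bacteria.

6. Confirm depletion by dividing background-subtracted fluorescence in the relevant cells by the untreated mean. Avoid whole-animal readings, where gut autofluorescence masks loss. Also compare untreated animals with and without TIR1, which alone can remove anything from no detectable protein to about half, or more with the mIAA7 degron.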